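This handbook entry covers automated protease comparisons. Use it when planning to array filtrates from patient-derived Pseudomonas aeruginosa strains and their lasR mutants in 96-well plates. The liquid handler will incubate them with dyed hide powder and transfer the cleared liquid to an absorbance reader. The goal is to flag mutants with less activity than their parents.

1. Normalize filtrates for harvest density, so that growth differences don't mimic loss.
2. Test each pair on milk agar or Elastin-Congo Red. Both reveal lasR losses that hide misses in some early cystic fibrosis backgrounds.
3. Include parent dilutions to show that readings track falling activity.
4. Run the same pairs through the automated hide assay, because its performance in this format isn't established.
5. Approve hide only for backgrounds where it reproduces the loss, since a working reference pair validates no others. Flag all remaining mutants by casein or elastin.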